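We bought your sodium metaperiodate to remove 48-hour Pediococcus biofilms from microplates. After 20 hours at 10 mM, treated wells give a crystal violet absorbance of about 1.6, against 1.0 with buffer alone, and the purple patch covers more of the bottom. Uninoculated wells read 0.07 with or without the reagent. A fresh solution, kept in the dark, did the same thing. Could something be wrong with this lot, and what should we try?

A faulty lot is unlikely. Working periodate can make an established biofilm stain darker and wider, possibly because cutting surface sugars loosens cells without detaching them, leaving a layer that takes up more dye. It may also help the film survive washing. It oxidises sugars to aldehydes, which can cross-link with proteins and may fix the film over 20 hours, while controls soften and wash away. Your blanks exclude reagent background, and the fresh solution argues against decomposition.

We suggest these steps:

1. Stain one set of wells before treatment, and photograph the others before and after gentle washing. If the starting film reads near 1.6, your controls are losing material. Scrape parallel wells for microscope cell counts. More stain without more cells points to extra dye binding.
2. Test DNase I, with magnesium and calcium, and proteinase K separately on untreated films, each at 100 µg/mL for two hours at 37 °C, with matched buffer controls. Start with DNase, extending overnight if needed, since extracellular DNA may be the scaffold even at 48 hours. Proteinase K can raise staining just as periodate can.
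3. Try periodate at 10 and 40 mM for two hours in 50 mM sodium acetate, pH 4.5 to 5, in the dark. Some Pediococcus beta-glucans largely resist periodate, so failure would not exclude polysaccharide.
4. If you only need removal, use 0.1 M sodium hydroxide with 1% SDS and vigorous pipetting, then rinse thoroughly.

To check the reagent, put a drop of solution on starch-iodide paper. It should turn blue-black, confirming oxidising activity. If it doesn't, please send us the lot number.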